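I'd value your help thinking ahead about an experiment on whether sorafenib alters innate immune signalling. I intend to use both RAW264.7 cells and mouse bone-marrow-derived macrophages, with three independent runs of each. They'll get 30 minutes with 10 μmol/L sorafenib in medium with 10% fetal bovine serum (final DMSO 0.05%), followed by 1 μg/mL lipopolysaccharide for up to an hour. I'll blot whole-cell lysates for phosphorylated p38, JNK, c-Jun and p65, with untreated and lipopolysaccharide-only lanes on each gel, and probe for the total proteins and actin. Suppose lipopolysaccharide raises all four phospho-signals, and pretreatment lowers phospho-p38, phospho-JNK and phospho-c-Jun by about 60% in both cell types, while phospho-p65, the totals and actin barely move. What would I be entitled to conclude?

I'll follow the drug first. Much of it will bind serum protein, so the free concentration will be well below 10 μmol/L. That limits claims about potency, but cannot create an inhibition. DMSO travels with it, and I would match that in the lipopolysaccharide-only wells, although 0.05% is very unlikely to cause a 60% fall.

Next I follow the phosphate, which is added downstream of TLR4, removed by phosphatases and finally captured in the lysate. Could signal disappear through dying cells, protein loss or movement into the nucleus? Whole-cell lysis should retain the nuclear pool, exposure lasts at most ninety minutes, and the totals and actin hold steady. The preserved p65 response also shows that the cells still sense lipopolysaccharide and have ATP to spend. General toxicity or loss during handling fits poorly.

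Finally, I ask what the missing phosphate identifies. Sorafenib binds several kinases, including p38 itself, so the fall could reflect direct binding, upstream inhibition or faster dephosphorylation. These would all be real changes in signalling, but I couldn't attribute them to RAF. Since c-Jun is a JNK substrate, its fall supports reduced output from that pathway.

I would conclude that sorafenib, at this dose, dampens early lipopolysaccharide-induced p38 and JNK/c-Jun phosphorylation in both RAW264.7 cells and primary macrophages, while largely sparing p65 phosphorylation at the site probed. So it does alter innate immune signalling, with some selectivity between branches. Its direct target, and any effects on NF-κB transcription or cytokine release, would need separate experiments.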